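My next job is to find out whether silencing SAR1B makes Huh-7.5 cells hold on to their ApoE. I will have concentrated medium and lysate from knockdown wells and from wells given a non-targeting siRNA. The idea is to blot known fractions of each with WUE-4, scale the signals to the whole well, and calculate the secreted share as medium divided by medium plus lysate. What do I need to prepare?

A quick calculation could understate the secreted share. Sialic acid lowers the WUE-4 signal of Huh-7.5 ApoE even on denaturing blots, and sialylation can differ between medium and cells. Silencing might change it too, so my siRNA control need not cancel the bias.

I will digest every medium and lysate with neuraminidase before SDS-PAGE, beside buffer-only mocks. One hour at 37°C works for concentrated medium, but is only a starting point for lysates. Once I see any upper bands collapse into the faster one, I will calculate shares from the digested lanes.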